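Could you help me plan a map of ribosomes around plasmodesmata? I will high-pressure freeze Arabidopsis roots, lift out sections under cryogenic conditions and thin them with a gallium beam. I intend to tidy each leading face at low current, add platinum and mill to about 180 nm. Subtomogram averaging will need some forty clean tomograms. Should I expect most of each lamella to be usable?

Expect to lose area to curtaining, meaning streaks along the milling direction. Gentle polishing under a bare top does not suppress it enough in these sections. Depositing organometallic platinum on the top, polishing at 1 nA and then coating the face gives unbroken protection and minimal streaking.

Labs differ in their results, so begin with a pilot grid. Give half its sections that full sequence, and polish the others at 1 nA before capping. Coat and thin them alike, score them blind by cryo-TEM, and collect your ribosome data with the cap-first preparation if it is smoother.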